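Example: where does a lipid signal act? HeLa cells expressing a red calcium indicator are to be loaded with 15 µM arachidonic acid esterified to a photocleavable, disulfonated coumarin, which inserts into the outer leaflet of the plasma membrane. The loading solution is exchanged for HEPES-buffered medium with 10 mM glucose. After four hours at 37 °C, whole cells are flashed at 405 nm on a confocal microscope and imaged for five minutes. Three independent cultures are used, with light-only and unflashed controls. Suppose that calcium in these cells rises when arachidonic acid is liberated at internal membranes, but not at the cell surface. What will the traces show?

The caged lipid begins in the outer leaflet, where its two sulfonates prevent it from flipping across the bilayer. They do not prevent it from travelling with the membrane during endocytosis. Over a few minutes this would matter little, but HeLa cells at 37 °C internalise the equivalent of their surface in roughly an hour or a few hours. Even with recycling, four hours should place a substantial share in endosomes and lysosomes, and the exchanged medium supplies no fresh probe.

Some probe may also desorb into the medium or be hydrolysed by esterases, with the liberated acid gradually metabolised before imaging. These losses would reduce the response, but abolishing it would require nearly all the internal probe to disappear. That is less likely for a lipid that partitions strongly into membranes, although lysosomal hydrolysis makes the amplitude uncertain.

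The whole-cell flash then cleaves the probe wherever it lies. In vesicles, the charged coumarin stays in the lumen, while the freed arachidonic acid readily flips to the cytosolic leaflet and can reach neighbouring organelles. This is release at internal membranes, the condition stated to raise calcium.

The traces will therefore most likely show a calcium rise after the flash, with light-only and unflashed controls remaining near baseline. Attributing that rise to surface signalling would be wrong. A surface-specific test requires flashing within minutes of a brief loading, after confirming that coumarin fluorescence is confined to the cell outline. Those traces should stay essentially flat.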